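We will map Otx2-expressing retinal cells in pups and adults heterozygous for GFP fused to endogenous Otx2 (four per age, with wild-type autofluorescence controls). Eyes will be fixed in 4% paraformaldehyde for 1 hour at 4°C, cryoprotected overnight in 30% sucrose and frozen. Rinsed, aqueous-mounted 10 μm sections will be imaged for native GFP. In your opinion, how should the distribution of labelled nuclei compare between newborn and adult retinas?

The labelled nuclei should change from a scattered, outwardly concentrated population in newborns to sharply defined layers in adults, with the pigment epithelium positive at both ages.

At birth, the outer and inner nuclear layers have not separated. Otx2 comes on around the final division of cells heading mainly for photoreceptor and bipolar fates, so expect labelled nuclei within the neuroblastic layer, densest towards its outer edge and mixed with unlabelled progenitors. Most bipolar cells have yet to be born, so there will be no distinct bipolar band.

In adults, expect strong labelling of bipolar nuclei in the outer part of the inner nuclear layer and weaker labelling throughout the outer nuclear layer. Rod signal should form thin rings because their euchromatin lies at the nuclear periphery. The ganglion cell layer and the amacrine zone should be essentially negative.

Unamplified GFP from one allele could miss cells with very little Otx2, such as those just switching it on or off. To change this comparison, however, it would have to miss a whole major population. These populations express Otx2 substantially, and brief cold fixation, sucrose protection and aqueous mounting preserve GFP fluorescence well. The wild-type sections will also help distinguish dim nuclear signal from autofluorescence in outer segments and pigment epithelium. The design is suitable for this map, and four animals per age should be enough to show such a large change in layering.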